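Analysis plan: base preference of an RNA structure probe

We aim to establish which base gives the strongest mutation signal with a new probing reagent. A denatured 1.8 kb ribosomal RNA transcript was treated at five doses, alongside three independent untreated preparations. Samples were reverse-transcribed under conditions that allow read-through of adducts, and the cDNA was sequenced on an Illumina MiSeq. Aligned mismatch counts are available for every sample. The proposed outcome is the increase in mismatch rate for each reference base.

In R9.4.1/Guppy direct RNA reads, uridine is the most error-prone base and can gain the most mismatches even when cytidine is modified. Such data require ranking control-normalized positions. Our reads come from cDNA on an Illumina instrument, so no modified RNA passes through a pore, and reverse transcriptase misincorporates mainly opposite the adduct itself.

We will therefore pool as proposed. For each reference base, we will calculate mismatches / (matches + mismatches), subtract the untreated rate, and report the base with the largest dose-dependent increase beyond control variation.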